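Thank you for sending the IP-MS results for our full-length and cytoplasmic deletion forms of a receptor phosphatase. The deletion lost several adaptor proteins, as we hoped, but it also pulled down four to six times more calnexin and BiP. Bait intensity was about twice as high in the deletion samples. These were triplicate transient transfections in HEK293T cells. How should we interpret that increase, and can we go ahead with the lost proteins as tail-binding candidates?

The increase most likely means that more of the deletion protein is held in the ER, where calnexin and BiP bind immature receptors. You can keep the lost proteins as provisional candidates, but an adaptor could also disappear because the bait no longer reaches the compartment where they meet.

If the four to sixfold figure is not already normalized to bait, about two to threefold remains after correction. There are two main explanations.

1. The deletion may impair ER exit. If you cut at or very near the transmembrane helix, you probably removed the basic residues that help anchor it, and restoring about 10 to 15 native residues often fixes this. If those are present, you may have lost an export signal, so try a longer truncation or individual domain deletions.
2. Higher expression may be overloading folding capacity, which is common in transfected HEK293T cells. Try a half and a quarter as much deletion plasmid, topped up with empty vector. If chaperone binding falls to full-length levels at matched expression, dose was the cause.

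The quickest check is a blot of both baits, including that titration, after Endo H or PNGase F treatment. A deletion that stays more Endo H sensitive at matched expression has an export defect. Confirm with surface staining or biotinylation. In the existing data, loss of ectodomain partners and gains in other ER proteins, such as disulfide isomerases, would also support retention. Compare bait levels using only shared peptides, since the deletion yields fewer.

If maturation and surface levels are similar, go ahead with validation by co-IP. Otherwise, correct the construct before repeating the MS.

Meanwhile, you can test your best candidates against the isolated cytoplasmic region, either by recombinant pull-down or on a surface reporter such as CD8. Binding there shows that the tail is sufficient. Including a substrate-trapping mutant is worthwhile, as stronger binding would suggest that an adaptor is also a substrate.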